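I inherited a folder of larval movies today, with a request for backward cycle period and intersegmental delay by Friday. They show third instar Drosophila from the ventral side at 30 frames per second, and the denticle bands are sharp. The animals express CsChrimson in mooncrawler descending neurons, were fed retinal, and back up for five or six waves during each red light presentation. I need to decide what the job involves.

My first thought is whether I have enough cycles in a row. With ordinary wild-type larvae I probably would not, since they usually abandon a reversal after a wave or two. I would then need new recordings, with a strand teased from dental floss tied around the thorax and left in place to keep them reversing.

These animals already have a sustained drive from the light, and five or six waves per bout will do. I have no reason to tie anything or film again.

I will pick straight bouts of at least three waves, watching for lopsided contractions, and measure A1 through A7 between neighboring denticle bands. The dominant frequency f in A7 gives me the period, 1/f. Next I will calculate each segment's multitaper coherence with A7, confirm significance, and divide the unwrapped phase in degrees by 360f. A line fitted to those delays against segment number gives the delay per segment as the magnitude of its slope. I will label the results as optogenetically evoked, and I can start tracking this afternoon.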